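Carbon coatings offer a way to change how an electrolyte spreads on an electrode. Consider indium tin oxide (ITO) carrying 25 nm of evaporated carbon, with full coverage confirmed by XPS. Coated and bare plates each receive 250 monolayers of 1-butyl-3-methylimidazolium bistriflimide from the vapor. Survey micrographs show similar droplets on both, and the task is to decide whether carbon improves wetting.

The resemblance may arise because the liquid has uncovered ITO. Expect coatings around 20 nm thick to open by roughly 200 monolayers, or 100 with some liquids. Earlier XPS cannot establish that the carbon survived.

Prepare separate coated and bare plates at 25, 50, 100, 150, and 200 monolayers, retaining undosed references. After deposition, examine gaps and pinholes by SEM at 20,000–100,000× for oxide grains, retracted carbon, and unusually small droplets. Check suspect areas for AFM steps matching the coating thickness. A returning indium signal corroborates damage, although liquid can hide it.

Compare wetting only at a shared dose below the onset of damage, often 50–100 monolayers, and away from coating edges. Consider roughness and whether lower doses reveal a wetting layer. Damaged plates yield only apparent angles, which probably understate carbon's wettability and should not be converted to adhesion.

These dose limits rest mainly on qualitative imaging, so establish them anew for each liquid, support, and coating process.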